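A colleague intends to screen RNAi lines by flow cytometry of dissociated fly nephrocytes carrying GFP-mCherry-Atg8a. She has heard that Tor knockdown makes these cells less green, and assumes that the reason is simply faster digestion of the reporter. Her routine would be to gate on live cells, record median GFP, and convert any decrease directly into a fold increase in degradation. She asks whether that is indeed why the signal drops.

Put Tor knockdown, Atg5 knockdown and control cells through the cytometer before any candidates, using one driver and fixed detector settings. Experience with this reporter is mixed across labs, and she needs to see the direction in her own dissociated preparation.

Under the microscope, garland nephrocytes become dimmer when Tor knockdown induces autophagy and brighter when Atg5 or Tsc1 knockdown inhibits it, so a screen for bright cells would select the wrong end. Digestion in autolysosomes may well be responsible, but the knockdowns might also affect reporter production. Even GFP with no Atg8a attached brightens after Atg5 or Tsc1 knockdown, though it does not fade after Tor knockdown. Her conversion to a degradation rate therefore claims too much.

She should record both colours, divide each sample's whole-cell GFP by the control mean, and report it as relative fluorescence. If Tor shifts it down and Atg5 shifts it up, she can shortlist dim lines as having more autophagy and examine the best by electron microscopy. If not, she should move the screen to an imaging readout that separates those controls.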